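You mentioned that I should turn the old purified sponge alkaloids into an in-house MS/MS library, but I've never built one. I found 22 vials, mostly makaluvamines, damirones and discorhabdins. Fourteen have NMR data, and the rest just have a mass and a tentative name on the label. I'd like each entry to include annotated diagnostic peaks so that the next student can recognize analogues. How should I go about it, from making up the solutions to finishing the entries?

Build the library around the 14 compounds with NMR data, and add the other eight as provisional entries. Take two or three through the whole process first to settle the conditions.

- Make stocks at about 1 mg/mL in methanol, or DMSO if needed, and store them in amber vials at -20 °C or below. Dilute to about 1 µg/mL in starting mobile phase. For unweighable films, add 200 µL and try a thousandfold dilution first.
- Check each by LC-UV-MS, because old samples, especially discorhabdins, may have degraded. Confirm the mass and bromine pattern, and run blanks between samples.
- Use your usual extract method, or C18 with 5 to 60% acetonitrile and 0.1% formic acid over 15 minutes, followed by a wash. Inject individually to keep isomers apart.
- Acquire targeted positive-mode MS/MS with an isolation width near 1 m/z at 20, 40 and 60 eV, plus your survey setting. On an ion trap, start near 35% normalized energy and add MS3.
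- Convert to mzML with MSConvert, then use MZmine to average scans across each peak and export MSP or MGF files, keeping energies separate.
- Record the name, structure, formula, ion type, retention time, UV spectrum, instrument settings, vial location and identity evidence. Distinguish permanent cations from protonated molecules.

For annotation, assign formulas to five to ten informative peaks per compound, within about 5 ppm if you have accurate mass, and list their neutral losses. Compare these in a spreadsheet to see which recur within a family and which shift with substitution. Call a peak diagnostic only if several verified members show it and the other families don't. Keep the eight provisional compounds out of that comparison, and upgrade them only with NMR or a match to an authentic standard.

Don't label CH3 or CH4 loss as diagnostic of N-methylation. Methyl-free makaluvamines, and probably discorhabdins, can lose both near 40 eV, apparently by core rearrangement. Look instead for a 14.016 shift from the unmethylated parent in both the precursor and core fragments, and check this on your verified compounds.

Finally, search a familiar extract against the library to check that it finds the right compounds, and leave the next student the raw files and a one-page guide to each family's peaks.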